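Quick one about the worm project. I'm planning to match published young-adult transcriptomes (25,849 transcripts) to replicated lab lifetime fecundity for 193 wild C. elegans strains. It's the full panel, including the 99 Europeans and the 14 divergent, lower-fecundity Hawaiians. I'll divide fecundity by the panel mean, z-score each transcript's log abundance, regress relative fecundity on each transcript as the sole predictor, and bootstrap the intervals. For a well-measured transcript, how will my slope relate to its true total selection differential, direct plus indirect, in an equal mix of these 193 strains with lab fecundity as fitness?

I start from the definition: the total selection differential is the covariance between relative fitness and the trait. Your slope is that covariance divided by the trait's variance, which z-scoring makes one.

Could the Hawaiians distort it? They are about 7% of the panel, and if they were, say, 30% less fecund and two standard deviations apart in expression, they would contribute roughly 0.04 to the slope's magnitude. That could dominate a transcript's result. But your target population contains those same strains in the same proportion, so this covariance is real indirect selection there. Correcting for ancestry would remove part of what you want.

What else differs between measurement and target? Expression and fecundity come from separate experiments, so their errors should be largely independent. Fecundity error adds scatter, while expression error shrinks the slope by the square root of its reliability, about 5% at a reliability of 0.9.

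So I expect your slope to estimate the total differential directly, in standard deviations of log expression, with only slight attenuation. It won't show that the transcript causes the fecundity difference or is selected in nature.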